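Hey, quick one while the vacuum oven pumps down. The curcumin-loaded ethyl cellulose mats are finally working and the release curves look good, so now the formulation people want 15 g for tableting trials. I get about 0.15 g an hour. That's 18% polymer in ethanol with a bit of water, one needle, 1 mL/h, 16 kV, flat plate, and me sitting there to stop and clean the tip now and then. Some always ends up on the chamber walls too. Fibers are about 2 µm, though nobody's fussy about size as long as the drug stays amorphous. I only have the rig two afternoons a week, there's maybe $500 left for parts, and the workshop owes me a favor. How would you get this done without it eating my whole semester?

I'd try 100 to 150 mL/h through one needle. Ethyl cellulose in aqueous ethanol can spin worse near 10 mL/h, then steady at much higher flow, probably because the feed outruns tip drying. If that holds with curcumin, your batch takes an hour or two.

Use 20% polymer (10 mPa·s grade) in 8:2 ethanol/water by weight, spinning downward from a 22 gauge needle at 15 kV across 20 cm. That's a lot of flammable vapor, so use a fume hood and ground the collector. Step briefly through 10, 30, 60, 100 and 150 mL/h, continuing past poor middle rates and watching for pump stalls. The cone retracting into the needle is fine. Keep the fastest rate giving a steady jet and dry, separate fibers. Have the workshop make a larger collector to cut wall losses.

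If that falls short, there are two good alternatives:

- If one needle only spins slowly, spend the money on three or four, about 5 cm apart, each with its own syringe so a clog can't divert the flow.
- If formulation doesn't need fibers, borrow a spray dryer rated for ethanol and dilute the feed, though release will need retesting.

Before committing, vacuum-dry the first fast batch, check it by XRD or DSC and repeat the release curve, since the fibers will probably be thicker and porous. Make about 20 g to cover milling losses, store it dry and dark, and send the first gram ahead to check that it mills and compresses.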